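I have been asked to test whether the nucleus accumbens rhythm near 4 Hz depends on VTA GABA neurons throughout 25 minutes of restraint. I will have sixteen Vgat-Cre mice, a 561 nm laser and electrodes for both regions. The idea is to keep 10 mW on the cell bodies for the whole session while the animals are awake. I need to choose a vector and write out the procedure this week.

The usual choice would be eArch3.0, but in this preparation its effect on the accumbens rhythm fades over a minute, and I need 25. Would a returning rhythm mean that the neurons had stopped mattering? I doubt I could read it that way, since the rhythm alone cannot tell me whether they are still inhibited. The effect of eNpHR3.0 persists for half an hour, so that is my opsin.

I will inject Cre-dependent AAV5 bilaterally, 0.5 µL per site, at −3.4 mm AP and ±0.5 mm ML from bregma, 4.5 mm below the brain surface. Half the mice will get a fluorophore-only vector and identical illumination, to account for the light itself. About four weeks later I will implant 200 µm, 0.22 NA fibers and the electrodes. After recovery I will use continuous 561 nm light at 10 mW, finishing six to eight weeks after injection.

Persistence varies from one lab to another, so I want spikes from a few mice first. To find responsive units, I will give one-second pulses separated by ten seconds and shuffle the light-on and light-off bins 30,000 times. A unit qualifies if its drop in firing exceeds 95% of the shuffled differences.

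That only tells me it responds. Next comes the full 25 minutes, with each time bin expressed as 100 × light-on rate / light-off rate. I will compare the bins with 100% using Bonferroni-corrected one-sample t tests, and look at early, late and post-light firing separately. The light-off reference must also come from restraint. The same goes for the rhythm, because inhibiting these cells lowers 4 Hz power during restraint but not in familiar surroundings.

If firing creeps back or rebounds, I will try shorter illumination or validate a different inhibitor. If it stays down, I will run the remaining mice as planned.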